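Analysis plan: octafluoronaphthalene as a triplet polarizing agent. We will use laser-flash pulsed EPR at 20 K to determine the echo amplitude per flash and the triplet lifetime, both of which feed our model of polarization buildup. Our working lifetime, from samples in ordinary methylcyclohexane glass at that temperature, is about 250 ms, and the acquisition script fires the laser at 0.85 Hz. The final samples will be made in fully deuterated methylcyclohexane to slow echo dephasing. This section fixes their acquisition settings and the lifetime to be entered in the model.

The lifetime will be remeasured in the deuterated glass, with settings that allow for it to be about a third longer.

The working value cannot simply be carried over, even though the chromophore has no hydrogen. Decay rates add, so 1/τ = k_intrinsic + k_matrix. Our total is only 4 s⁻¹, and deuterating the solvent could remove roughly 1 s⁻¹ of it. Keeping the old value could bias the model and leave several times the intended fraction of triplets alive at the next flash.

1. We will provisionally multiply 250 ms by 1.3 to 1.4 and plan around the upper value, 350 ms.

2. We will tolerate a surviving fraction r = 0.01. The limit f ≤ 1/[τ ln(1/r)] is then about 0.6 Hz, below the script's present setting.

3. At a conservative 0.25 Hz, we will record echo intensity against delay after the flash out to 2 s, covering more than five expected lifetimes.

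4. We will fit the early loss of spin polarization separately from the slow decay of the thermalized, absorptive signal. The slow time constant will be accepted as the lifetime only if spin–lattice relaxation is much faster.

5. We will recalculate f from that lifetime and confirm that halving f changes neither the signal per shot nor the fitted lifetime.

6. Only the remeasured value will enter the model. It will be reported with the temperature, matrix and isotopic composition, and any phosphorescence check will match those conditions.

The multiplier rests on thin evidence and may not hold for this compound. The proposed cause, that C–H vibrations accept electronic energy more readily than C–D vibrations, is also unproven here. Because oxygen content and glass quality could contribute, we will claim an isotope effect only after evaluating Δk = 1/τ_H − 1/τ_D for identically degassed and frozen samples.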